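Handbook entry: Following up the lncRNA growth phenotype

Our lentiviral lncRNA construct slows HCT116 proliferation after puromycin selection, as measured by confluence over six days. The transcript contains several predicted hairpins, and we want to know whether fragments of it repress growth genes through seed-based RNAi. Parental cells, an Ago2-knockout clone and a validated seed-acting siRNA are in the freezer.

Most people would first show that the siRNA fails in the knockout, then call any remaining lncRNA effect RNAi-independent. However, expressed shRNAs can stay active in those same cells.

1. Express two known seed-acting shRNAs and a scrambled control using the lncRNA's delivery, selection and schedule. These test whether Ago2 loss blocks expressed RNAs.
2. Check expression and compare each construct with its negative control within each genotype, so that clone differences cannot mimic rescue.
3. Read the shRNAs first, because the lncRNA's persistence argues against RNAi only if they fail. If they work or were omitted, record "Ago2 is not required in these cells, and RNAi remains possible."
4. If they work, also delete Ago1 and Ago3, repeat the controls and measure Ago4, since any Argonaute can mediate seed repression.
5. Try another line and sequence Argonaute-bound RNAs, because persistence alone does not establish RNAi.

Evidence for this mismatch is limited and labs' results are mixed, so check our clone by running the siRNA alongside.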